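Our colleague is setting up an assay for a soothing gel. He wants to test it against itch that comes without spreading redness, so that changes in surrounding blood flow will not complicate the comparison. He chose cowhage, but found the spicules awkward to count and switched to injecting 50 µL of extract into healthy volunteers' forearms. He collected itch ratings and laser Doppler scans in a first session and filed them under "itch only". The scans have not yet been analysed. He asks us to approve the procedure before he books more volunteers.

The procedure should be changed, because switching to a needle changed the stimulus. Cowhage causes little flare on spicules, but injected extract typically dilates about ten times as much skin and hurts more. The likely reason is that it reaches deeper mechano-insensitive C-fibres, and recruiting even a minority of these seems enough. He should remove the "itch only" label and measure the existing scans.

If he wants to keep injecting, he should proceed as follows.

1. Make up β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM) in synthetic interstitial fluid at pH 7.4. Both cause itch while mostly sparing the fibres responsible for flare. A little local erythema from BAM8-22 does not disqualify it. Spicule-loading solutions are 10 and 100 times stronger, respectively, and should not be injected.
2. Give 50 µL intracutaneously at separate volar forearm sites, waiting at least 10 minutes between injections. Include vehicle and a histamine control.
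3. Scan a field of about 4.5 × 4.8 cm from 30 cm, before injection and 1.5 and 3.5 minutes afterwards.
4. Ask for itch and pain separately, on 0–10 scales, every 10 seconds for 6 minutes.
5. Compute area as pixels above baseline noise times pixel area, and retain the larger of the two values.
6. Take about 1 cm² as a provisional limit and check it against the controls, since purely local responses can run slightly over.
7. Inspect every trial with spreading flare or peak itch below 1 before accepting it.

Chloroquine would not solve his problem, as injecting it gives flare and pain with little itch. Returning to cowhage spicules would be acceptable.

The evidence is narrow and comes from healthy adults, and the depth explanation is an inference. He should pilot the exact agent, dose and route before introducing the gel, and validate them again for higher doses, other body sites or diseased skin.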